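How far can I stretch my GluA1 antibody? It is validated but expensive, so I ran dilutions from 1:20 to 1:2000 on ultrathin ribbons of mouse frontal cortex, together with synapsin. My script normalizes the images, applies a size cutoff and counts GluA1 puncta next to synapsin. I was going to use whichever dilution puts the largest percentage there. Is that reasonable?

Maximizing that percentage is the usual approach, but it hides lost synapses. With processing like yours, unpaired puncta fade about as fast as paired ones. Expect a similar percentage at 1:2000, yet only about a half to an eighth as many detected synapses.

Instead, calculate synapsin-adjacent GluA1 puncta per µm³ and stop diluting before that number clearly drops. The percentage is mainly useful for comparing your antibody with another against GluA1. This behavior has not been widely replicated, so check both curves on a second set of ribbons.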